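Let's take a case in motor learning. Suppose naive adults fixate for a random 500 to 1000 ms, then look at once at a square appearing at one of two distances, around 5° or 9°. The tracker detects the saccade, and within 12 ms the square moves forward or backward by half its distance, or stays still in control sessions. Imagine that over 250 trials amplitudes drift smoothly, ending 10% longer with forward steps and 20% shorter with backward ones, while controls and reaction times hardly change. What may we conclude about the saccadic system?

We should first ask whether people could simply be aiming where they expect the square to end up. Vision is poor during a saccade, but a step of half the distance is large enough that some may notice it. Deliberate aiming, however, would tend to produce an abrupt change once the rule was grasped, bring the eyes much nearer the final position, and cost extra preparation time. We instead see a smooth drift with steady reaction times, correcting only a fifth of the forward step and two fifths of the backward one. That asymmetry is also characteristic of automatic adaptation, which shortens saccades more readily than it lengthens them. Strategy is thus an unlikely explanation, and the stable control sessions exclude fatigue or mere repetition.

We may conclude that the saccadic system uses the visual error after each movement to recalibrate later ones. It adjusts amplitude gradually and in either direction, compensates only partly within 250 trials, and under these conditions shortens saccades about twice as much as it lengthens them.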